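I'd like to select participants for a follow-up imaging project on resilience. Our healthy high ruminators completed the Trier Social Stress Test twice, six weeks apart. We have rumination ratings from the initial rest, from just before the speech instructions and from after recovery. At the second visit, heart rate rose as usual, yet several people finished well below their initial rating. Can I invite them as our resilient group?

Such scores can arise when rumination falls before the task and a repeated stressor adds little. Reliable increases over the initial rest can nearly vanish despite a racing heart, and about a third of high ruminators may finish reliably lower.

Before inviting anyone, compare final scores with both earlier ratings at each visit. Divide each change by SD × √(2 × (1 − r)), using one baseline standard deviation and scale reliability throughout. Values beyond ±1.96 are reliable. A drop completed before the speech instructions is no evidence of resilience, and may conceal a rise during stress.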